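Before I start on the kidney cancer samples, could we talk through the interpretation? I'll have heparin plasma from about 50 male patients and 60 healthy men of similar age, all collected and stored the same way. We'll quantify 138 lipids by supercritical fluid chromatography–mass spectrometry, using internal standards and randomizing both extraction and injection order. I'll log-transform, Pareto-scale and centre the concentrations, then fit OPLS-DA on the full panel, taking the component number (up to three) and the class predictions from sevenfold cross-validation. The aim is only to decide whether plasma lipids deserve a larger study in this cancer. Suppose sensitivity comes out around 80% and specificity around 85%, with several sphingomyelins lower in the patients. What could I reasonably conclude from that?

You have 138 lipids and only about 110 men, so OPLS-DA could draw a convincing score plot from noise alone. But your sensitivity and specificity come from held-out predictions, where fitted noise would perform around chance. Could much information leak across the folds? You aren't preselecting lipids, the scaling doesn't use class labels, and choosing among just three component numbers might flatter you by a few percentage points. That can't turn 50% into more than 80%. Matched handling and randomized order also make a technical separation unlikely.

So I'd conclude that the plasma lipid profile differs between these patients and healthy men, and that a larger study is justified. With your numbers, the rough 95% intervals are 67–89% for sensitivity and 74–92% for specificity, both comfortably above chance. The lower sphingomyelins are sensible candidates to specify in advance, though they probably move together and may represent one biological change. The larger study can then test a fixed model in new subjects, including women and people with benign kidney disease.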